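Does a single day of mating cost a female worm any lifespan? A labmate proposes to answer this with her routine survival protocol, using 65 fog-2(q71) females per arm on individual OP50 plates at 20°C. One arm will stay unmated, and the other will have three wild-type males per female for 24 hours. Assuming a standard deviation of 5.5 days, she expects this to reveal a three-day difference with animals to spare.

The proposal needs about twice as many worms. Her target is 16 × (5.5/3)², or 54 age-related deaths per arm, and 65 females will probably supply fewer than 30. Without mating, over half rupture at the vulva. With it, about half die as their eggs hatch internally. The sensible default is that 40–45% of each arm will die of old age, which means starting 120–135, with a separate allowance for matings that fail.

Findings vary across laboratories, so she should verify that fraction at her own bench. About 30 females per arm, observed in parallel for their entire lives, will give rough rates from which to recalculate with a cushion.

Her protocol should also specify exclusions ahead of time and list each loss by arm, day and cause. However large the arms, the result will concern only females that avoid rupture and hatching, so she should add an analysis scoring both as deaths.

She should revise the plan to 135 per arm plus mating reserves, and run the pilot before launching it.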